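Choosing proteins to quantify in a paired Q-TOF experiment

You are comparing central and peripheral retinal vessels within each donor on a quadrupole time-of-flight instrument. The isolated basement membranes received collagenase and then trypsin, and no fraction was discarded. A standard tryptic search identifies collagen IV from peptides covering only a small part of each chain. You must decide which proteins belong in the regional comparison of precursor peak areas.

Keep collagen IV and judge it by area. Dropping it for poor coverage would remove one of the largest signals. Collagenase hides much of the helix from the search, but the remaining peptides, probably from NC1 domains, can be intense.

For each region, calculate 100 × combined collagen IV area / total matrix protein area. Something around 15–20% is plausible, though this benchmark is thinly supported and needs checking with replicates on your instrument. Confirm that α1:α2 is roughly 2:1. Where the area is small, examine solubilization and NC1 signals before blaming collagenase.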